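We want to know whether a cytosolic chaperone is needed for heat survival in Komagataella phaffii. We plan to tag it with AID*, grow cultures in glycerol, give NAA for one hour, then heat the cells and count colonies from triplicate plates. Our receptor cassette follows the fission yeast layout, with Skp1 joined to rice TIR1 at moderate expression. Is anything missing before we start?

Your one-hour wait takes for granted that a design optimised in one species remains efficient in another. Such gains depend on the host, and even one with a sensible explanation can reverse. An experiment that reads only the final phenotype cannot distinguish an unimportant target from an incomplete intervention.

For you, the untested element is the receptor fusion. Should it work slowly, the cells will enter the heat with chaperone to spare, survive, and persuade you that the protein is dispensable.

This is only a suspicion for K. phaffii, but the reversal does occur in Saccharomyces cerevisiae, and nobody knows why. There, despite the expectation that tethering helps ligase assembly, moderately expressed Skp1-TIR1 takes about three hours to remove most of a cytosolic reporter. Plain TIR1 removes it more completely within two. The fusion's advantage is that it preserves the starting level, which plain TIR1 lowers by around 30%.

I would therefore run a pilot with both receptors under the same promoter, plus a tagged strain with no receptor. Blot the chaperone before NAA and every half hour for four hours. The first samples should reveal any basal loss, and the rest should tell you when to apply heat. Choose the fusion if it protects the baseline and you can afford its delay, and confirm depletion in the cultures that you actually heat.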